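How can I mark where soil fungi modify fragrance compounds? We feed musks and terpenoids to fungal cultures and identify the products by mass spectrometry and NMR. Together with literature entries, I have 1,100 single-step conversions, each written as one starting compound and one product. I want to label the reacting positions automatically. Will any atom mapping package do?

The package matters a lot here. Your entries omit co-reactants, so added oxygens and sugars have no source. RXNMapper can map existing atoms into those groups, inventing bond changes. That probably explains why it tends to give about three times as many partly right labels as maximum common substructure (MCS) alignment. LocalMapper is comparable to MCS. I would proceed as follows.

1. Set aside multistep entries, simultaneous transformations and chiral inversions. Standardise charges and tautomers.
2. Align by MCS, compare heavy-atom counts and test whether one molecule contains the other.
3. Where a larger product contains the substrate, label atoms gaining a neighbour. For carnitine conjugates, label the carboxyl carbon. Detect glutathione adducts beforehand, since bond orders can shift, and label the atom receiving sulfur.
4. Where the substrate contains a smaller product, label the departing carbon at the cut, or the retained neighbour if a heteroatom leaves. Ester hydrolysis takes the carbonyl carbon, or the phosphorus or sulfur of an inorganic ester.
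5. Treat everything else as complex. Oxidative dehalogenation takes the halogen-bearing carbon. With identical skeletons, label changes in hydrogen count or charge. Otherwise, loosen the MCS and label changed environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
6. Add symmetry-equivalent atoms and log the rule used.
7. Hand-check n = 1.96²p(1−p)/e² random entries, about 140 for expected accuracy p = 0.9 and margin e = 0.05. Direct further review at complex cases.

Support for the mapper ranking is limited and may not carry over to fungi, so compare the tools on your checked sample. Report exact, partial and neighbour-only matches separately, since accepting any overlap can make the worse mapper look better. Inspect partial matches for substrate atoms placed in added groups.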